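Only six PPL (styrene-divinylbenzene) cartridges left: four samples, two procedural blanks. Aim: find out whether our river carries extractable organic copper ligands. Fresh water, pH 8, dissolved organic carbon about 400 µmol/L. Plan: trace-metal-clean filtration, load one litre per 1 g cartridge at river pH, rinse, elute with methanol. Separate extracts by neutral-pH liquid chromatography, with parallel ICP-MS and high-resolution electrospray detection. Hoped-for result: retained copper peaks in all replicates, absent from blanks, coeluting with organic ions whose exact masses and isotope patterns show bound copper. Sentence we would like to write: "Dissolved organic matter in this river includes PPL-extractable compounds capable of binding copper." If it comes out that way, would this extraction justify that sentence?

The proposed sentence claims only that such compounds exist, so the extraction can be incomplete provided it does not create the evidence. Loading at pH 8 will recover less organic matter than loading acidified water, because many ionised acids pass through PPL. That would weaken a negative result, but it cannot undermine a positive one. Acidifying would also tend to dissociate the complexes being sought. Capacity is no obstacle either, since a litre contains about 4.8 mg of carbon, roughly 0.5% of the sorbent mass.

A more serious possibility is that copper changes partners during handling. Concentration, methanol elution and contact with the chromatograph could all put copper onto a ligand that was free, or bound to another metal, in the river. Blanks would not reveal this, because they lack the river's ligands. However, a compound that acquires copper along the way is still capable of binding it. The sentence makes no claim about native speciation, concentration or binding strength.

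Could the ligands themselves be contaminants? Compounds from the sorbent, solvents or equipment should also appear in the procedural blanks. Two blanks are adequate for a qualitative comparison in which a peak must be absent from both and present in all four samples.

The remaining concern is apparent binding, since electrospray can form copper adducts that did not exist in solution. Adducts formed in the source cannot produce a copper peak in the separate ICP-MS stream, though. Conversely, inorganic copper is a poor explanation for reproducible, retained peaks that coincide with particular organic ions carrying copper's exact mass and isotope pattern. Each detector covers the other's main ambiguity.

If the results come out as described, this extraction would justify the sentence as written. The six cartridges should be used as planned.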